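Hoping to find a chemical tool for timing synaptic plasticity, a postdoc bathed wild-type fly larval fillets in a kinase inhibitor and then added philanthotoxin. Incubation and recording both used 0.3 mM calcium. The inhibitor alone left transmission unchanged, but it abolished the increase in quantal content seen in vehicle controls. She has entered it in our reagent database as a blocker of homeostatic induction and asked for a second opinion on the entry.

The entry should read "prevents compensation at 0.3 mM calcium; induction and physiological calcium untested." Her assay gives the same result whether the compound stops induction or merely prevents expression in low calcium, and an unchanged baseline cannot distinguish them. Some genetic disruptions, including muscle-only ones, look like complete blocks until calcium is raised. They belong to a single pathway, so this compound could go either way.

The deciding experiment is inhibitor versus vehicle, each with and without philanthotoxin, at 1.5 mM calcium and the same magnesium, under two-electrode voltage clamp. Mean evoked amplitude over mean miniature amplitude gives quantal content, which should double if miniatures halve. She should also check whether the inhibitor now lowers baseline release.

If compensation reappears, she should map it at 0.5, 0.7 and 1.0 mM. She should then incubate at 0.3 mM and record immediately after moving to 1.5 mM, keeping the inhibitor present so that washout cannot explain recovery. Full compensation would argue against using this compound as an induction blocker.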